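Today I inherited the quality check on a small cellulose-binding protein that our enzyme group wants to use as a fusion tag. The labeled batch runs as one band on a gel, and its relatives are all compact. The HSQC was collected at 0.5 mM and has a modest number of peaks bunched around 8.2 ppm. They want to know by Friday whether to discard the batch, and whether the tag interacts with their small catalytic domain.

I can't reject it yet. Folded molecules that clump tumble slowly, so their core peaks disappear and only loose segments show. The gel wouldn't reveal that. I'll rerun an aliquot near 20 μM with far more scans, then step CHAPS up to about 10 mM, keeping pH and temperature steady. If many dispersed peaks return, the batch is probably folded and stays. Detergent could mask an interaction, so I'll leave it out when adding a slight excess of unlabeled tag to labeled catalytic domain, looking for weakened or shifted peaks against a nonbinding control.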